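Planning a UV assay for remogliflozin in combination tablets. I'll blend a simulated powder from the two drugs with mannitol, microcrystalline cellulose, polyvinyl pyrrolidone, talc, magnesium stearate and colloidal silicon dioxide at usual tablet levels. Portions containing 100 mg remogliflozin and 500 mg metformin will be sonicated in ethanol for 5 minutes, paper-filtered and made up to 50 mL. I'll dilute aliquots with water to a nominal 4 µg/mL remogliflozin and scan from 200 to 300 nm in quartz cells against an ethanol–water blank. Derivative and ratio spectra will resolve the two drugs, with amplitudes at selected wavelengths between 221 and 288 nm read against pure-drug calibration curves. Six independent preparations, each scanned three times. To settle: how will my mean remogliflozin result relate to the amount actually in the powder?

Reading a filtered extract against pure standards works for tablets whose drug dissolves completely and whose other ingredients are either removed or nearly transparent, so the question is whether your powder meets those conditions.

The excipients could add absorbance or scatter, but little of them reaches the cuvette. Cellulose, talc, silica and most of the mannitol and magnesium stearate remain undissolved, and any fines passing the paper are diluted 500-fold. Povidone does dissolve, but a typical 20–40 mg per portion becomes only about 1–2 µg/mL. Its amide absorption is a weak tail by 221 nm, roughly a hundredth of an absorbance unit, and fades rapidly above that. This could nudge your shortest-wavelength reading, but it is too little to matter elsewhere or to alter the drug's spectrum by binding. Derivatives also suppress any broad scattering background.

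Extraction is the other concern. Remogliflozin, normally supplied as the etabonate, should dissolve readily in ethanol at 2 mg/mL, and your loose blend has no coating or compressed granules to slow it. Metformin hydrochloride is much less suited to ethanol, and some of the 500 mg may stay on the filter. That would lower a metformin result, but your spectral processing cancels metformin's contribution whatever its concentration within the linear range. Its crystals are separate from the remogliflozin, so they hold back only the solution wetting them, which rinsing recovers.

Your mean should therefore agree closely with the remogliflozin actually present, roughly 98–102 mg per 100 mg, with no appreciable systematic bias. Rinse the residue and paper with ethanol before making up to 50 mL, and express the powder and standards as the same chemical form.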